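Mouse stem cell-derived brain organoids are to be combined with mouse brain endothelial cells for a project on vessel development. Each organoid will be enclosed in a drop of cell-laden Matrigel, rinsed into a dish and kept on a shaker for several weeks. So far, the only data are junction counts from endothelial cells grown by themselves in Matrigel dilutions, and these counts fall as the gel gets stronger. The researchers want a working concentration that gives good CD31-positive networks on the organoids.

Consider what must happen for a vessel to appear in the final image. The droplet must survive, its cells must reach the organoid, and they must connect there. Roughly,

usable yield = fraction of droplets surviving × fraction of survivors with adequate organoid networks.

Junction counts in gel alone measure neither factor. They involve no rinsing or shaking, and they omit the surface on which the vessels will grow. Gel erosion and tissue expansion bring the cells onto that surface, so a gel that discourages connections can still be a good carrier.

Dilution lowers the first factor, while very dense gel delays delivery and lowers the second. For human organoids in Geltrex, 60% is already fragile and 95% gives patchy vessels, which points to 80%. That figure has limited support and is unverified for mouse tissue in Matrigel, so start there and measure both factors.

1. Prepare 25 µL droplets containing 50,000 cells. For gel fraction f, use 25f µL of Matrigel and 25(1 − f) µL of cold suspension. At 80%, that means 20 µL plus 5 µL at 10 million cells per mL. Include 70% and 90%.
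2. Embed at your mouse protocol's usual stage, since human day 8 timing may not transfer. Gel on dimpled Parafilm for 30 minutes at 37°C, then ease into anti-adherence-treated plates.
3. Supply organoid and endothelial media at 7:1 with 50 ng/mL VEGF. Allow three stationary days in the expansion mixture, then shake in the maturation mixture at around 85 rpm, feeding every three to four days.
4. Obtain the first factor by counting unbroken droplets, and follow their area to see the gel recede.
5. Obtain the second from CD31 coverage, junction density and free ends, verifying penetration in sections.

Retain 80% unless its organoid networks are insufficient and a thinner gel proves durable.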